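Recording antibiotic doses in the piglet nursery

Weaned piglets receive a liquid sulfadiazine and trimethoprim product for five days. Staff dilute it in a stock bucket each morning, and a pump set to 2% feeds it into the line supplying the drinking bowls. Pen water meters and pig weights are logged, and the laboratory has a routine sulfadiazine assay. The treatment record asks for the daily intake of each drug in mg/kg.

A 2% pump requires stock at 50 times drinking strength, and trimethoprim dissolves poorly in water. Most of it may never reach the bowls even when the sulfonamide does, so the label ratio could overstate its dose tenfold or more.

1. Assay both drugs at several bowls and in the stock. Neither a uniform appearance nor an organic diluent guarantees delivery.
2. Sample before each renewal and about 1, 4, 8 and 12 hours afterwards, because lines fill slowly.
3. Divide each concentration by its target. Two low early values suggest filling, while one persistently low value indicates selective loss. The stock results help locate it.
4. For each drug, sum bowl concentration (mg/L) times intake (L/kg) over the day's intervals, since both vary.
5. Record unassayed trimethoprim as "not determined", footnoting the nominal dose and warning that delivery may have been far lower. Evidence on these losses is too narrow to supply a correction factor.
6. Inspect daily for deposits, then flush and resample after treatment, because trimethoprim can linger for days.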